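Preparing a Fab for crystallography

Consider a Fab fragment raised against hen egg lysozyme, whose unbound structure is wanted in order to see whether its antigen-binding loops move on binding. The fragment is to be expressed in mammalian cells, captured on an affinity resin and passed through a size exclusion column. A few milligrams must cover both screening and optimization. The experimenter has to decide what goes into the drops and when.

It is customary to take the principal peak and draw on it from the refrigerator. Neither choice is automatically safe. In one bacterial protein, crystals have reportedly been obtained only from the dimer, a minor component of fresh preparations. Its share is said to rise at 4 °C even as the protein becomes harder to crystallize. The cause of that decline has not been established. A Fab may well crystallize best as a monomer and tolerate storage, but trays must show this.

1. Have screens ready before running the column.
2. Collect monomer and any resolved dimer as separate pools, however small either is. Exclude aggregates in the void volume.
3. Concentrate each pool and screen it immediately. The bacterial protein can be set at 15–20 mg/mL, but adjust this to the solubility of the Fab.
4. Flash-freeze what remains in liquid nitrogen. Verify that a thawed aliquot gives crystals before reserving frozen stock for optimization.
5. Repeat any hit until it is reproducible. If monomer supplies good crystals, continue with it.
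6. If the useful species is a scarce dimer, set replicate drops of it fresh. Keep a small portion of the same preparation, either unseparated or from the monomer pool, at 4 °C for three days.
7. Run that portion through the column and immediately set its dimer in the same condition and at the same concentration. Compare the two sets of drops at equal times after setup.

The last step matters because peak area measures only quantity. If storage damages the protein, a second separation will not necessarily repair it, and ageing the whole batch could waste it all.

For this Fab, screen every pool on purification day. Age a larger portion only if the small one crystallizes as well as fresh dimer, and otherwise express more.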